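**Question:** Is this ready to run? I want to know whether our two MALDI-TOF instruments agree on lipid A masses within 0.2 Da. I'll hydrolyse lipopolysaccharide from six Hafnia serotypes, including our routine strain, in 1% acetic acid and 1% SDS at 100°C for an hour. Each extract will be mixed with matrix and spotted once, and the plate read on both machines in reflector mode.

**Best answer:** Six different sources under one recipe made me pause, since a fixed procedure flatters whatever it happens to suit. In neuroscience, even the rule for choosing time points can decide whether recorded or simulated cells show the clearer activity pattern. Likewise, one of your strains could resist the acid and release only an atypical fraction of its lipid A. Comparing strains would call for cleavage checks, with escalation and a second hydrolysis method for any that resisted.

Your comparison, though, is between machines reading the same spot. However little lipid A comes free, both receive the same molecules, with the same true masses. Run it as written: use the standard hydrolysis, calibrate as usual, and compare matched peaks against your 0.2 Da limit.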